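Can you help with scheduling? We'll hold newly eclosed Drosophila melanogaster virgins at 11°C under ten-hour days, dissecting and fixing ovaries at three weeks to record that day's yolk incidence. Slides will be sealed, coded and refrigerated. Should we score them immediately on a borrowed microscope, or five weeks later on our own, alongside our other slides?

Waiting adds weeks of cold, and prolonged treatments often lose their hold as living things adjust. Here that could suggest overcounting yolk. In live females, incidence reaches about half within two weeks, falls to a strain-dependent low near three, and recovers to half by six to nine without warming.

But that rebound needs a living ovary, and yours will be fixed. No egg chamber can advance on the slide, so both dates describe the same three-week state. Take the convenient route and score everything together on your own microscope, calling a female positive if any chamber has reached stage 8.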